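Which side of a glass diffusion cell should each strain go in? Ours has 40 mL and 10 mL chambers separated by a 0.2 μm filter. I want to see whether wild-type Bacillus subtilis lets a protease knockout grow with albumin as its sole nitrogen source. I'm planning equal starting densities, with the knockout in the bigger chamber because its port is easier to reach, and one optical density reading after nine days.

Load the wild type into the 40 mL chamber. That drops knockouts from 80% to 20% of all cells. Non-producers reduce endpoint yield on albumin, and in Transwells an 80% share can stop both strains growing, so expect the same risk of a false negative here. It is still unclear whether such cultures are lost or just late. Other labs' findings are mixed, with some mixtures catching up or exceeding pure producers, so check a few ratios and albumin concentrations, each through to its plateau. For your main run, swap the strains and put up with the awkward port.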